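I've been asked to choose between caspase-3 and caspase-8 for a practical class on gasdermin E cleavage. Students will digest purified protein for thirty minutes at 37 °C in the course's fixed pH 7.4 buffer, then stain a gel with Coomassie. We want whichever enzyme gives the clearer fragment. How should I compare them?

I'd be ranking unlike enzymes, and a common setting can shortchange one of them. In gait analysis, one fitting window can overshoot the rise of one signal's curve while catching only part of another's.

Caspase-8 does cut gasdermin E better at pH 6.5, so a neutral assay can understate its role in acidified cells. But that error needs a gap between the conditions of the test and the conditions where the enzyme really works. Mine will work in a tube of course buffer, which I can reproduce exactly.

One buffer will do, then. I'll incubate 2 µM substrate with 100 nM of each enzyme in it, include an enzyme-free tube, and choose from the thirty-minute gel.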